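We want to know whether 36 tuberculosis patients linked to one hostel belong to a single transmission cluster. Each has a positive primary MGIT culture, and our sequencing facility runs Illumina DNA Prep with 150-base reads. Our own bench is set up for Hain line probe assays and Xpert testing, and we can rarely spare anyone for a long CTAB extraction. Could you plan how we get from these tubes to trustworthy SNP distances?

Your distances depend on good coverage in every isolate, so settle extraction first. Pilot GenoLyse, your line probe extraction kit. Its alkali denatures DNA and tagmentation needs double strands, yet purified extracts can sequence about as well as CTAB preparations.

Wash heat-inactivated cells in saline, treat with DNase, and lyse as directed, extending the 95°C step to ten minutes. Clear by centrifugation, precipitate with sodium acetate and cold ethanol, redissolve in 20 µL of water, and clean with an equal volume of AMPure XP beads.

Do not substitute Xpert sample buffer, which can give plentiful DNA but no usable library. Screen by PCR for a mycobacterial target of about 600 bp, then judge library concentration, fragment size, mapping and depth.

Supporting evidence is limited, so first compare several individual cultures with CTAB, including sparse ones, and check that variant calls agree. Budget roughly five million reads for 100-fold median depth. Calculate distances only at well-covered positions, and repeat weak samples, because missed variants can make unrelated isolates look linked.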